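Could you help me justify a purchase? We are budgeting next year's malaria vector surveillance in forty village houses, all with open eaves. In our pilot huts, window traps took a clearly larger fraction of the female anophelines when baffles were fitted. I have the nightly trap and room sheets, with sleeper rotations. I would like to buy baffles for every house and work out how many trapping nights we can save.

Any saving depends on mosquitoes trapped per night, so establish that before ordering. The fraction can climb some twenty points with no extra captures if fewer mosquitoes are found in the room.

1. From your sheets, list trap, room and combined anopheline counts per hut-night for each eave setting.
2. Fit a count model to each, adjusting for hut, sleeper and date, to obtain baffled-to-open ratios with confidence intervals.
3. If trap numbers rose and the total held, diversion is plausible. The nights needed for a given number of specimens are roughly your present nights divided by the trap ratio.
4. If trap numbers were level or lower while room numbers dropped, budget no saving. Baffles may be keeping mosquitoes out, although you have not measured entry, and a wide interval leaves room for a real gain.

Meanwhile, plan from the open-eave results, which match your houses, noting that their percentage omits escapees. Experience with baffles is limited and varies among groups, so confirm any gain in a few village houses first.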